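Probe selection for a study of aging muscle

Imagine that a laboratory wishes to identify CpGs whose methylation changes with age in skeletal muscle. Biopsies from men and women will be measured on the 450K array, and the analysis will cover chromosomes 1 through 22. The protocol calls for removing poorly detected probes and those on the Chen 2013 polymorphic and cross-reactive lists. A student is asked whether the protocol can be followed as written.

The choice of polymorphic list needs particular care when methylation on the X is among the outcomes. Published lists cover that chromosome very unequally, and Chen's includes none of its probes. In such work, one checks the SNP reference, counts the X entries, and turns to a recent annotation if the reference is old or the entries are few.

This study is confined to chromosomes 1 through 22. Every X probe will leave the dataset whether or not a list names it, so missing X coverage has no effect on the results. Having both sexes among the donors does not change this. Chen's lists do screen the autosomes, and the standard procedure applies.

1. Read in the raw intensities and inspect the control probes. Remove samples with failed bisulfite conversion or widespread detection failure, and resolve any doubts about sample identity.
2. Correct for background and dye bias, and normalize with a method that accommodates the array's two probe designs.
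3. Discard poorly detected probes under a rule fixed beforehand, such as a detection p-value above 0.01 in more than 5% of samples.
4. Use the manifest to retain only autosomal CpG probes.
5. Remove the listed polymorphic probes, whose signals can reflect genotype, and the listed cross-reactive probes, which can bind at more than one genomic location. Record the number lost at each stage.
6. Convert beta values to M-values, using M = log2(beta / (1 − beta)). Regress each site on age, with sex, batch and other relevant covariates, and control the false discovery rate.
7. Plot the leading associations. No list captures every variant, and values falling into two or three distinct bands deserve a look for an underlying genotype.

The report should state that its conclusions concern the autosomes. There is no need to audit or repair X coverage for this question, and the student should follow the protocol as written.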